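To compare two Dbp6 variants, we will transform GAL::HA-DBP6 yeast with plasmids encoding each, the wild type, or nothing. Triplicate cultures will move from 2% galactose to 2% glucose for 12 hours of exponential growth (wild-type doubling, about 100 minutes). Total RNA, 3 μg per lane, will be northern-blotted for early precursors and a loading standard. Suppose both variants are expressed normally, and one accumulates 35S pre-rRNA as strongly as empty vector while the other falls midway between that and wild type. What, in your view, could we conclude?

The first thing to weigh is whether wild-type Dbp6 left over from galactose, or made by promoter leakage, could be covering for your variants. Twelve hours allows about seven doublings at the wild-type rate, giving roughly 150-fold dilution before any degradation. Depleted cells will slow and dilute it somewhat less, but glucose represses the GAL promoter strongly. More decisively, your empty-vector cultures have the same carryover and leakage, and they still accumulate 35S. Residual protein therefore isn't enough to hide the defect, and it can't readily explain why one variant does better than empty vector. An anti-HA blot could document depletion, but the comparison doesn't depend on it.

The other consideration is what 35S reports. Its accumulation reflects delayed early cleavages at A0, A1 and A2, a common secondary consequence of faulty 60S assembly. That makes it a reasonable readout of Dbp6 function, although it needn't scale linearly with activity or imply that Dbp6 acts directly in those cleavages.

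You could conclude that both variants are impaired in supporting early pre-rRNA processing, to different degrees. The first behaves like a null in this assay, providing no detectable rescue, while the second retains partial function. Since both are expressed normally, the defects lie in how the proteins work rather than in their abundance. I would report 35S relative to the loading standard and describe them as severe and partial loss-of-function variants, without translating the midway signal into 50% activity.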